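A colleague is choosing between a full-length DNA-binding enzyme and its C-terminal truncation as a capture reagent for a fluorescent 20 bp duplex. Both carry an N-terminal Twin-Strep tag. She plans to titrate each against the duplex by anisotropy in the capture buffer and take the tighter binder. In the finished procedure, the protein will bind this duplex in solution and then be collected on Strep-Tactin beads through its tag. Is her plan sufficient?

Yes, her comparison answers her question.

A tagged pair can mislead when the difference between them is credited to the missing domain. There is a basic DNA-binding enzyme in which the same N-terminal tag impairs the truncation while sparing the complete protein. With no tag, its truncation is the poorer binder only on longer duplexes. A claim about what a domain naturally does therefore calls for untagged proteins on several DNA lengths, and for fusions at either end in any cell work.

Here, however, the tag is how the reagent gets collected, so it will be present in use. The test duplex is also the real target. If the tag weakens one candidate, that is a real disadvantage of that reagent and belongs in the ranking. Cleaving it off or trying longer DNA would describe a procedure she will never run.

She should prepare both proteins in the same way, clear them of carried-over nucleic acid, keep the duplex well below the dissociation constants and fit replicate titrations. She can go ahead with the tagged pair and choose the one with the lower dissociation constant.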